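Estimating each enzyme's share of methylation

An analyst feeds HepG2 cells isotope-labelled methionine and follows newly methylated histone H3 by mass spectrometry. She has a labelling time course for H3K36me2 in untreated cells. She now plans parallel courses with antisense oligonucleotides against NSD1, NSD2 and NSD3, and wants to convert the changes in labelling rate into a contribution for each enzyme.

A depletion can remove only the enzyme that was there. Approximately, rate lost = starting amount × fraction removed × activity per molecule + off-target effects + noise.

As the starting amount approaches zero, only the last two terms survive. Expect this for NSD1, whose mRNA in HepG2 lies a hundredfold or more below TBP's.

Neither broad expression elsewhere nor a published phenotype supplies that starting amount. Measure every target in the actual stock by RT-qPCR and western blot, against an expressing line, and book instrument time only for those detected.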